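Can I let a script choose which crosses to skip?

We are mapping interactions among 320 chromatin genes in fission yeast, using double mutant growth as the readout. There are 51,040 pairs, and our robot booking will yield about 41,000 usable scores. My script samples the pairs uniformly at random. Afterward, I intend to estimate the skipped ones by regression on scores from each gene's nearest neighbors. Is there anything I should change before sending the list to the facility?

Your list is fine to send. The number that decides this is your usable coverage, which is 41,000 out of 51,040, or about 80%. Random scattering is the recommended choice from 60% upward.

The answer would change at 50% or below. To judge whether two genes are alike, you need partners that were tested with both. Scattering supplies roughly Nf² of them, where N is the gene count and f is coverage, so sparse screens probably end up choosing poor neighbors. Those screens can do better by testing a randomly drawn panel against all genes and skipping everything else.

Your genes will have around 320 × 0.8², or 205, partners in common. Spending the same budget on a panel would buy N(1 − √(1 − f)), or about 177, members. You have no shortage for a panel to fix.

The cutoffs are approximate, and experience differs among labs, so verify the accuracy yourself. Keep a random set of measured pairs out of the neighbor search, features and fitting, then correlate their predicted and observed scores.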